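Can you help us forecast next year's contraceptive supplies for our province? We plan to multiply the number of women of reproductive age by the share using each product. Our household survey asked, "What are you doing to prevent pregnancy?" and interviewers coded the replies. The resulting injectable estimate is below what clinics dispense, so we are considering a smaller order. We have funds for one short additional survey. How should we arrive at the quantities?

Hold off on cutting the order, because your forecast counts only use that women volunteered. Asking about each method by name can raise modern prevalence by anything from a couple of points to around ten, and can double reported injectable and implant use in some localities. Where that extra use is real, your calculation could supply half of what is needed.

1. Spend the additional survey on this. Ask the open question, then describe and ask about every unmentioned method. Include all women, whatever they first said. Specify the past month in both parts and record them separately.
2. Define the groups in advance, treating just withdrawal and periodic abstinence as traditional.
3. Obtain weighted shares before and after prompting for modern only (M), traditional only (T), both (C) and neither. The decrease in the last must equal ΔM + ΔC + ΔT. Cross-tabulate to see who left nonuse and who added a method.
4. Report changes in percentage points under both counting rules. Modern use gains ΔM + ΔC. Expect this to exceed the traditional gain under most-effective-method coding (ΔT), and possibly to rival it under any-use coding (ΔT + ΔC). Much of what prompting finds therefore requires supplies.
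5. Use any-use shares for ordering, since a woman using pills and condoms needs both. Multiply population by product share by annual units per user, which is four doses for a three-month injectable. Base implant orders on expected insertions and replacements.
6. Run the forecast with the volunteered shares and again with the prompted answers added, and compare both with dispensing records.

Findings are mixed among research teams, so pilot locally and examine each product by district before applying any correction. Gains depend on place and may depend on wording, and prompted answers can overstate use. Before buying against a large increase, compare interviewers and check reported injection or insertion dates.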